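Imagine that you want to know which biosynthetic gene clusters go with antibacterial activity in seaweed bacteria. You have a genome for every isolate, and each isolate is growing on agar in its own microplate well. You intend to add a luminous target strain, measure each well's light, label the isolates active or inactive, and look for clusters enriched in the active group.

Your gene associations depend on those labels. Pour the target on in agar, and poorly diffusing antibiotics can leave a luminous rim that makes the whole well look inactive. You would selectively lose the clusters behind those compounds. So add the target in broth. Then read at 24 to 48 hours, and label an isolate active only at background, no higher than the mean of target-free blanks plus four standard deviations. Otherwise, you risk finding genes for competing well. Confirm the positives before testing enrichment, and remember that your inactive group still includes weak producers.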